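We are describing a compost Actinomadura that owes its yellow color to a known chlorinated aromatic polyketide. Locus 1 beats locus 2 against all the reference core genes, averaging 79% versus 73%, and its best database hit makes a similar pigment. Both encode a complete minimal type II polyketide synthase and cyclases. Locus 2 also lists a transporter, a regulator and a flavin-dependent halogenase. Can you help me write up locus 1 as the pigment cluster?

The halogenase in locus 2 stands out, because your pigment needs chlorination. Search the whole genome by tblastn with characterized halogenases. If only locus 2 has a convincing one, propose that it makes the entire pigment, backbone included. Locus 1 earns no role from its scores alone. Core genes chiefly trace lineage, and the producer may trail on all of them without matching any similar pigment's cluster.

This clue is lightly tested and has a mixed record across laboratories. Before publishing, check that disrupting the locus 2 ketosynthase abolishes the pigment and complementation restores it.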